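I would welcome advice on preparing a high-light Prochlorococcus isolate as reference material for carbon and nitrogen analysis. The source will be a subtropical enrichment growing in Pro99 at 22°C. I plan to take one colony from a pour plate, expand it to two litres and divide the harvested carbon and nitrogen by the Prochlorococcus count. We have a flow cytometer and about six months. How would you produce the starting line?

Colonies from pour plates often bring heterotrophs with them, and their biomass would inflate your per-cell values. I would try purification on a filter over helper bacteria. Be aware that clean Prochlorococcus clones from this method are established only for clade LLIV. Among high-light strains, MED4 fails over Henriciella and MIT9312 grows only undiluted, so your controls matter.

Begin by inoculating marine broth, with sterile medium as a control, and examining a SYBR Green-stained sample for cells lacking chlorophyll. With no such cells and clear broth after three days, you need no purification. Otherwise, make sure heterotrophs are under 50% of cells, ideally under 10%, using exponential-phase transfers if necessary.

For the plates, melt 0.3% low-melting-point agarose in seawater and supply Pro99 nutrients, 6 mM bicarbonate and 1 mM fresh sulfite. Cool to 35°C, add 100,000 Henriciella cells/mL and pour. Put a 47 mm, 0.2 µm polyethersulfone filter on the set surface, and at once deposit twelve 10 µL spots at 125 Prochlorococcus/mL. Separately, make a pour plate and denser spots ranging up to undiluted culture.

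Let the spots dry completely, for 30–60 minutes in a laminar flow hood, then seal and incubate upright. Look for dense spots by two weeks and dilute colonies at four to six.

Take many colonies from the most dilute spots, as these probably have single founders. Suspend each in 200 µL of Pro99 and put 20 µL into 180 µL of marine broth. Check broth-negative picks by cytometry once grown, and again at two litres. Give contaminated picks a second round.

Should only dense spots or the pour plate grow, try a different helper, preferably from your enrichment, though that remedy has not been demonstrated. If it doesn't help, or every plate stays blank, purify by liquid dilution.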